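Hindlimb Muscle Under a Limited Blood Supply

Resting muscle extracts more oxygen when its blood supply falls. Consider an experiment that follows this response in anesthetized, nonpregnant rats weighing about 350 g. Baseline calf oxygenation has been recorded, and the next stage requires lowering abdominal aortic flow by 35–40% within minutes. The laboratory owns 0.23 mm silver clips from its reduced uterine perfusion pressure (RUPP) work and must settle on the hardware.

Those clips are nearly occlusive. Although RUPP is associated with a 40% perfusion deficit, a 0.23 mm gap initially removes roughly 85% of a pregnant rat's distal aortic flow. Begin near 0.43 mm instead. That size rests on limited calibration, so test it in your own animals. Under steady anesthesia, record with a transit-time probe below the clip site for ten minutes before clipping and five afterward. The percentage reduction is 100 × (1 − flow after / flow before). Widen the gap slightly above 40%, and narrow it slightly below 35%.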